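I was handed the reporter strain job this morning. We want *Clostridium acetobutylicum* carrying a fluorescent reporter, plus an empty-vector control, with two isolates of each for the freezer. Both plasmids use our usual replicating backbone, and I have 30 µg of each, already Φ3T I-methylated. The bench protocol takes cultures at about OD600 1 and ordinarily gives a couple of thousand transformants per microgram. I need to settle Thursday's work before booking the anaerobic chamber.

Could yield limit me? It would if I were moving a pool of variants or relying on rare integration events. Then I would take the cells at OD600 0.2–0.25, from roughly fivefold more broth, and give them two washes. Labs have had mixed success with that, so I would test it beside our routine preparation first.

But these backbones replicate, and I want just four isolates altogether. At our ordinary efficiency, a 10 µg pulse should supply thousands more than I can pick. I will follow the bench protocol.

On Wednesday I will start overnight dilutions in anaerobic 2×YTG at 37°C. On Thursday a lively one goes into about 60 mL, which I will grow to around OD600 1. I will spin it for 10 minutes at 5,000 × g and 4°C, then give it one wash in ice-cold, oxygen-free buffer (270 mM sucrose, 5 mM each of Na₂HPO₄ and NaH₂PO₄, pH 7.4). Taking the pellet up in about 2 mL covers both plasmids and a no-DNA control.

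Each cold 4 mm cuvette gets 590 µL of cells and, apart from that control, 10 µg of DNA. They sit on ice for two minutes before a pulse at 2.0 kV, 25 µF and infinite resistance. I will rinse each out with 1 mL of warm 2×YTG into 9 mL more and allow 1–3 hours at 37°C. After a room-temperature spin, I will resuspend in 0.5 mL and plate a tenfold series on selective clostridial growth medium in the chamber.

For the record, I will calculate efficiency as colonies ÷ (µg of DNA × fraction plated). Anything around 10³ is fine. Then I can restreak, verify and freeze two isolates per construct.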